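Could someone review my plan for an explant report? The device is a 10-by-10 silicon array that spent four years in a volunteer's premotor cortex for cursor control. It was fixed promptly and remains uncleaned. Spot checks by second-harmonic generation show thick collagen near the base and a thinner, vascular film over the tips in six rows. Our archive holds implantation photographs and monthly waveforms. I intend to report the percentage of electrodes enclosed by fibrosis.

Treat the two deposits separately, because the film may be the volunteer's own pia, stripped off as the array was withdrawn. Pia and scar both generate collagen signal, with or without their vessel walls included. Pooling them could add six rows of false fibrosis. I would proceed as follows, giving steps 3 and 4 the most care.

1. Find an archived view of the cortical surface before implantation and another that fixes the array's location and orientation. Transfer the grid to the first.
2. Replace the spot checks with tiled stacks of the full array before anyone cleans it. Reslice them sideways to map tissue on the base, shanks, and tips.
3. Draw the film's vessels from the tip-facing view. Reverse the drawing as in a mirror and place it on the grid. Vessels following the preoperative routes identify native pia. The method rests on very little evidence, so challenge your match with translated and rotated versions, which should look worse.
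4. Review waveforms for electrodes beneath the matched film. Pia over a tip means either that it was never pierced or that it arrived afterward. High-amplitude spikes support an intracortical tip, with the film displaced on withdrawal. Over four years, meningeal growth could have lifted the array, so the final months matter. Low amplitudes leave the explanation undecided.
5. Stain nuclei and assess new growth independently. Abundant cells in collagen that continues from the base down the shanks, with no evident vessels, would suggest encapsulation without being diagnostic. Finding pia does not rule this out.
6. List adherent tissue electrode by electrode under pial, probably fibrotic, or unresolved. Calculate the fibrosis percentage without counting pia, and show how unresolved electrodes affect it.

Should the vessels be untraceable, the test does not apply. Call the film collagen-rich adherent tissue, and state that its source and location during implantation are unknown.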